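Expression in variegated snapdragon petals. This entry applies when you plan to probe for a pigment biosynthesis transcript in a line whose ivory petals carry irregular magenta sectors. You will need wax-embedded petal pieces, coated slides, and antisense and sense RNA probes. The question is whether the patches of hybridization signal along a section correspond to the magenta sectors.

1. Cut across both magenta and ivory tissue, so that the comparison lies within one section.
2. Examine every slide before dewaxing, and photograph any colour. This is the essential step. Snapdragon anthocyanin, though water-soluble, can be visible in wax and gone after dewaxing and hybridization. The evidence is scant, but a missed picture cannot be recovered.
3. Label images by slide and section, because irregular sectors change along the ribbon and a whole-petal photograph does not identify the slice.
4. If exact sector edges matter, check them first, as faint colour may already have dissolved away. Choose a flower with a pattern that matches across the midline, halve it there, hand-section one side fresh and process the other to wax sections. Compare colour limits at mirrored sites before dewaxing, with allowance for shrinkage and thickness.
5. Dewax and hybridize by the standard method. Find each photographed section again, and use its picture to guide your assignment of signal to sectors.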